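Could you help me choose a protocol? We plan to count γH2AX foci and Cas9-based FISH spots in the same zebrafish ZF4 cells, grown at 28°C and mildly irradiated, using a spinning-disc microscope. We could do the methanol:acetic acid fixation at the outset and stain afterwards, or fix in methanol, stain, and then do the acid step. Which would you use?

Your choice turns on which form of the signal meets the harsh treatment. A durable reporter can remain when its source is badly damaged. Collagenase chops up collagen IV, for example, yet mass spectrometry still finds it readily, probably from end domains that escape digestion.

Here the durable part may be the bound antibodies. Sparing them by staining last exposes the bare histones instead, so your irradiated cells could look undamaged.

I'd pilot the second route. In human U2OS cells, early acid nearly eliminates γH2AX foci after mild damage, while completed staining can tolerate it without crosslinker. Counts stay similar, although contrast and colocalization may decrease. Findings elsewhere are mixed, and I can only suspect that fish cells behave alike.

Use methanol for 5 minutes at −20°C, finish primary and secondary staining, then apply fresh 1:1 methanol:acetic acid for 20 minutes at −20°C. Compare both routes with methanol alone over several doses, and look for counts that still match that control after hybridization.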